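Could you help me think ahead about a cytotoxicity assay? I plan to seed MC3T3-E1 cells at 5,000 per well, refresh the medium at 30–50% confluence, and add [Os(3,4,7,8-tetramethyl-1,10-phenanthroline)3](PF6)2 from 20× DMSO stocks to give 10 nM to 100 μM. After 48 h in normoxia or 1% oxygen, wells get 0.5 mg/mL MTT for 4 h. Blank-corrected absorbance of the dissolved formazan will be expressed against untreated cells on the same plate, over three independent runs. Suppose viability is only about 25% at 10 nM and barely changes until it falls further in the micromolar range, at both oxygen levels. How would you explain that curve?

At face value, the complex is highly potent regardless of oxygen, with a second toxic action at micromolar doses. However, a plateau over a hundredfold range suggests something that every treated well receives equally. Your 20× stocks give 5% DMSO at every dose, while the untreated reference gets none. That is roughly ten times the usual upper limit, and over 48 h it could easily remove three quarters of the MTT signal at either oxygen level.

The plateau is therefore most likely solvent toxicity, and only the further micromolar fall points to the complex. Before fitting an IC50, repeat with DMSO constant at 0.5% or less, normalising to matched vehicle wells.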